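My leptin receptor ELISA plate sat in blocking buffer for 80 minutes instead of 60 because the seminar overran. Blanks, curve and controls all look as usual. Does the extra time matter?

No, an extra 20 minutes won't matter. Blocking has largely leveled off by an hour, and one to two hours is routine. Your normal blanks, curve and controls confirm that the plate behaved, so note the actual time in your records and use the data as usual.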